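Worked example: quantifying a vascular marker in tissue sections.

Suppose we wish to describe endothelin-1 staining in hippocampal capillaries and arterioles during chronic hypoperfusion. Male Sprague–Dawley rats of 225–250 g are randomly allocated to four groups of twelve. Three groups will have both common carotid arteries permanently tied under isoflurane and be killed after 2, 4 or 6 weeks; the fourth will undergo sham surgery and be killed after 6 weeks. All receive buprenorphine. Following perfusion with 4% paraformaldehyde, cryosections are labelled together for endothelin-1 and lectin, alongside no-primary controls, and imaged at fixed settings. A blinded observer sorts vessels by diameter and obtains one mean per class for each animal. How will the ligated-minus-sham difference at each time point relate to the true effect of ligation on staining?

Each difference should be a fair estimate of the effect of ligation at that time point, for both capillaries and arterioles, subject to ordinary sampling error.

The 6-week comparison is directly matched. The earlier comparisons use shams that are four or two weeks older and further from surgery, so we should ask whether baseline staining could drift over that interval. To matter, the drift would have to be appreciable beside the response to losing both carotid supplies. Rats of this weight are roughly two months old, making them about ten to fourteen weeks old at collection. Their hippocampal vasculature is already established, and vascular ageing develops over many months. Sham surgery involves a neck incision and exposure of the arteries, with no injury to the brain, and the effects of anaesthesia, analgesia and acute inflammation should have largely subsided well before two weeks. A 2-week sham should therefore look much like a 6-week sham, and one control group is a reasonable baseline.

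Random allocation makes the groups comparable at the outset, while shared labelling, fixed imaging settings and blinded scoring keep the measurement even. Taking one mean per vessel class per rat correctly makes the animal the unit of analysis.

We therefore subtract the sham mean from each ligated mean and attach confidence intervals, using Dunnett's method for the shared control. The three differences describe the time course of the staining response.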